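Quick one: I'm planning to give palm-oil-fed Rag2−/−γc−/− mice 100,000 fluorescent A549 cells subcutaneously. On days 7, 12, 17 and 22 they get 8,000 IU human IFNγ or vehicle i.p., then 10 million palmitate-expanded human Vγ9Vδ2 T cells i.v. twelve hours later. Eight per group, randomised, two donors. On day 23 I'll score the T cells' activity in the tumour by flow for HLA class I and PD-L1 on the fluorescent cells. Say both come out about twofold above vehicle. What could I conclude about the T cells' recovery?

I start with why these markers would report T cell activity at all. Activated Vγ9Vδ2 cells release IFNγ, which raises HLA class I and PD-L1 on nearby tumour cells. But the treatment is itself human IFNγ, and A549 cells are human and respond readily to it. The mouse's own cells barely recognise the human cytokine, but the tumour cannot tell injected IFNγ from that made by T cells.

Is the dose enough to matter? I estimate 8,000 IU at roughly 0.4 µg. Even spread through the whole mouse, that is nominally a few hundred IU per mL, while A549 cells respond to tens of IU per mL or less. Incomplete absorption and clearance within hours will lower the exposure, but the induced surface proteins outlast the cytokine. The last of four doses comes about a day before harvest, close to when I would expect strong induction. A twofold rise is well within what that could produce with no T cells present.

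IFNγ might also slow tumour growth directly. That would complicate any comparison of tumour size, but it is secondary here because the readout is expression per cell.

So I could conclude that the tumour cells show an IFNγ response, but nothing about whether the T cells recovered. Direct induction by the injections is the likeliest explanation, and recovery could be present or absent beneath it. I would add IFNγ and vehicle groups without T cells, to see whether the transferred cells contribute anything beyond the cytokine alone. I would also measure the recovered tumour T cells themselves, using intracellular IFNγ, CD107a and killing of fresh targets at matched cell numbers, with cells expanded without palmitate as the benchmark. Fresh targets matter because IFNγ can also change how susceptible the tumour is to killing.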